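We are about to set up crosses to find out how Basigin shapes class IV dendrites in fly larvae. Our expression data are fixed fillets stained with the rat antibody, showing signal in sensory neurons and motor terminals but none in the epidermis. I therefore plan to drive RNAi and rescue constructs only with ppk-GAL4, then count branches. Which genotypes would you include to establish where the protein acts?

Add an epidermal driver, and redo the expression map on live fillets before settling the crosses. Tissue fixed ahead of this antibody can show no epidermal Basigin despite strong neurons and motor terminals. Your design may thus exclude a relevant tissue because of a false negative.

Put the primary on immediately after dissection, at 1:100 in saline without detergent, and leave it for 15 minutes at room temperature. Follow with three PBS rinses of 3 minutes and 18 minutes in 4% paraformaldehyde. Subsequent buffers should contain Tween-20, initially 0.3%, as the rat antibody is reported to need it instead of Triton X-100. Tween cannot substitute for the changed order.

Stain neuronal knockdowns, epidermal knockdowns and their driver-only controls this way, with fixed-first and no-primary samples imaged identically. Expect controls to show epidermal borders and stretches of dendrite. Signal beside a dendrite could come from either cell, so ask which knockdown removes it. Support for this staining is qualitative, so check the pattern against a Basigin GFP trap. Then count branches in both knockdowns and direct rescue to whichever tissue gives a phenotype.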